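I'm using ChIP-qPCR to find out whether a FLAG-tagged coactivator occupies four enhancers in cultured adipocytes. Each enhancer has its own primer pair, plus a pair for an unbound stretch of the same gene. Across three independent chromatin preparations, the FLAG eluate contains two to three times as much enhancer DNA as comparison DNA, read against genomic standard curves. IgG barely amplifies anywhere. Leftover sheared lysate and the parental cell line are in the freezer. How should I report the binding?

Run every primer pair on input DNA purified from the lysate that went into each pull-down. Enhancers are usually accessible, and such chromatin can release two or three times as much recoverable DNA as its neighbors. Your whole difference may therefore have existed before the beads went in. Genomic standards correct for primer performance but cannot reveal this, and IgG near the detection limit says little about it.

1. Reverse the crosslinks and purify the input just as you did the eluates. Amplify both on one plate, within the range of your standards.
2. Record four quantities for each enhancer and preparation: enhancer ChIP, enhancer input, comparison ChIP and comparison input. Graph them all.
3. Calculate R = (enhancer ChIP/enhancer input)/(comparison ChIP/comparison input). The input dilution cancels if it is the same for both amplicons.
4. Estimate mean log R and its confidence interval across the three preparations, and ask whether it differs from zero. Average technical wells first. Fisher's exact test suits sequencing counts, but it does not apply to qPCR quantities.
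5. Put an established target of the coactivator through the same calculation to confirm that real signal survives.

Where R is close to one, write that you detected no enrichment beyond input. Give the interval, since three preparations may miss weak binding.

Where R is higher, examine the input values. Unusually low enhancer input can inflate the ratio without any additional pull-down. Next, thaw the untagged parental line, differentiate it, and repeat the experiment with the same FLAG antibody. Active regions, particularly promoters and heavily transcribed genes, sometimes come down without the target protein, and IgG can miss this. Report occupancy if the enrichment disappears in untagged cells or an independent assay confirms it.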